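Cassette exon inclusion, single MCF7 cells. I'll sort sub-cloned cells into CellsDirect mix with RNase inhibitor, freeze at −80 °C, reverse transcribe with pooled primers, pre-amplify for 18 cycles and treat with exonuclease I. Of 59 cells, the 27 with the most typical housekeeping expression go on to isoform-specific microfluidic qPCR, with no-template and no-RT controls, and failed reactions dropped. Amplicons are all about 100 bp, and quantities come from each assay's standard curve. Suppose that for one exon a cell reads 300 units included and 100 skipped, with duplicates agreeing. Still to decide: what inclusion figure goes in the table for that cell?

Both isoforms go through reverse transcription and 18 cycles of pre-amplification before they are measured, so any preference for one would carry into the ratio. Duplicates would not reveal this, because they share the same pre-amplified material. The question is whether there is a reason to expect much of a preference here.

The usual cause is a length difference, when one flanking primer pair amplifies the short skipped product more readily than the long included one. Here the assays are isoform-specific and all the amplicons are about 100 bp, which removes that advantage. Eighteen cycles from one cell's RNA should also leave reagents in excess, and each assay's standard curve accounts for its own efficiency in the qPCR. Small differences could remain. As a rough illustration, a 1% difference in amplification per cycle compounds to about 1.2-fold, which would move 75% to about 71% or 78%. To make this an evenly split cell would take a threefold bias, or about 6% in every cycle, and nothing here suggests that.

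Sorting and lysis have no obvious way to distinguish the two transcripts, since the whole cell goes straight into the reaction mix. Choosing 27 of the 59 cells by housekeeping expression affects which cells are represented, but cannot alter the ratio within this one. Dropping failed reactions could matter for a cell with one isoform near the detection limit, but this cell gave agreeing readings for both.

The ordinary calculation therefore applies. Inclusion is the included quantity divided by the sum of included and skipped, which is 300 / (300 + 100). The table entry for this cell is 75% inclusion, or a PSI of 0.75.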